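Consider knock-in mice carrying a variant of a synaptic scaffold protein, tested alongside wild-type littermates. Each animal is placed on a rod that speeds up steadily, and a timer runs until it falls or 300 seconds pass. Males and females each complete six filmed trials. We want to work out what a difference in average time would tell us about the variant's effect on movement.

Start with how the seconds accumulate. A mouse first keeps pace. When it no longer can, it either falls or grips the rod and is carried around, sometimes recovering its footing afterward.

1. Let T be the time of the fall or cutoff. Let W be the time of the first complete passive revolution, with W = T if none occurs.
2. Define R = T − W. This remainder includes clinging and any renewed walking, so also count passive revolutions, N.
3. Observing R and N requires leaving the mouse on after W. Record W, T and N in the same trial, marking runs with no revolution or with T at the cutoff.
4. Since T = W + R in every trial, the same holds for means. Writing Δ for the wild-type mean minus the knock-in mean gives **ΔT = ΔW + ΔR**.

This identity shows why either endpoint alone falls short. Suppose the variant affects only holding on. Then ΔW is near zero and ΔT is close to ΔR. Measuring only W misses the phenotype. Measuring only T detects it, but an equal ΔT could have come from poor stepping.

5. Estimate each term, and the difference in N, using genotype and sex as factors and trials as repeated measures. When R contains many zeros, obtain intervals by resampling mice with all their trials attached.
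6. Locate the gap. A positive ΔW is consistent with impaired coordination. A gap mainly in ΔR, with fewer knock-in revolutions, suggests reduced capacity or willingness to cling. Walking counts as preserved only if the interval for ΔW excludes a meaningful deficit.

The algebra does not identify a cause, so weakness needs support from grip testing and a check of weight. Learning is judged separately, from change across trials. Frequent cutoffs truncate T and call for an added faster ramp. Finally, if N is almost always zero, T and W coincide and either will do.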